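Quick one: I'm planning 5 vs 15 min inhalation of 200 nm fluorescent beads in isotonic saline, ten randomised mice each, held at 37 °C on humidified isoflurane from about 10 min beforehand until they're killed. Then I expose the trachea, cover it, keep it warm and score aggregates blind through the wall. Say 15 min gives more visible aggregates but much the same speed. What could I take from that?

Let's follow a ciliated cell in the trachea. For the first ten minutes it sees isoflurane in humidified gas, in a body held at 37 °C. Then droplets begin landing on the mucus above it, and it sweeps the trapped beads towards the larynx. By the time the mouse is killed, it has had about 15 minutes of anaesthetic in one group and 25 in the other. During exposure and filming it stays warm and covered inside an intact tube, so it should keep beating much as before.

Could those extra ten minutes of isoflurane matter? Volatile anaesthetics can slow cilia, and slower clearance could leave more aggregates behind. But our cell is already largely equilibrated with the anaesthetic before the beads arrive, and it isn't progressively cooling or drying. To explain an obvious accumulation, transport would have to slow appreciably, and we have measured much the same speed. Any depression common to both groups affects the absolute value while leaving the comparison intact.

The cell also receives about three times as much saline and beads in the longer group. Extra fluid might speed transport and so hide anaesthetic slowing, but that needs two sizeable effects to cancel neatly. Isotonic saline creates little osmotic disturbance, and the epithelium absorbs modest additions, so this is a less likely explanation than neither having changed much. Longer delivery, on the other hand, readily explains more aggregates becoming bright enough to see through the wall.

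We can therefore conclude that 15 minutes gives more trackable aggregates without detectably altering their speed under these conditions, with the confidence interval showing how small a change we can exclude. The higher count most likely reflects greater bead delivery, and isn't evidence of more mucus or poorer clearance. We can use 15 minutes if tracks are scarce, or keep 5 if it already gives enough per mouse.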